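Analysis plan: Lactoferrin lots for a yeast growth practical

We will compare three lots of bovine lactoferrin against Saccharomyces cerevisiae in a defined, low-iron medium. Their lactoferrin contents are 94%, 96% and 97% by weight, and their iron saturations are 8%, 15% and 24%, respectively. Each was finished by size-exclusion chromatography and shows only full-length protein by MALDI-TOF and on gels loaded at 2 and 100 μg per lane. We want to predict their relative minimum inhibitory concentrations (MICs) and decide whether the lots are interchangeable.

Free iron-binding capacity can badly mispredict potency when products differ in their content of lactoferrin fragments, some of which are much more antifungal than the parent protein. These lots show no fragments even in overloaded lanes. We will therefore use the ordinary capacity calculation.

1. We will score each lot as its lactoferrin mass fraction multiplied by its fraction of empty sites. This gives 0.94 × 0.92 = 0.86, 0.96 × 0.85 = 0.82 and 0.97 × 0.76 = 0.74.

2. We will take the predicted MIC, by weight of powder, to be inversely proportional to that score. The weakest lot should need about 1.2 times the concentration of the strongest, which is less than a twofold dilution series can resolve.

3. We will prepare fresh stocks and dilute them in twofold steps from a final concentration of 1,024 μg/ml. Intact lactoferrin can be a weak inhibitor, so a series ending at 256 μg/ml might miss the endpoint.

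4. We will test all lots together, using one batch of medium, one inoculum and one incubation time. Every plate will include growth and sterility controls. The MIC will be the lowest concentration that prevents visible growth, and we will run the assay on three separate days.

5. We will report the median and range for each lot. Growth at the highest concentration will be recorded as an MIC above 1,024 μg/ml, and such readings will not count as evidence of equal potency.

6. We will accept the lots as interchangeable for the practical if their median MICs lie within one dilution step, since a single twofold difference is inconclusive. A larger gap will prompt a check of stock concentrations and a repeat assay.

We expect the three lots to perform alike. The conclusion will apply to this strain and medium, since iron-rich conditions may change the response.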